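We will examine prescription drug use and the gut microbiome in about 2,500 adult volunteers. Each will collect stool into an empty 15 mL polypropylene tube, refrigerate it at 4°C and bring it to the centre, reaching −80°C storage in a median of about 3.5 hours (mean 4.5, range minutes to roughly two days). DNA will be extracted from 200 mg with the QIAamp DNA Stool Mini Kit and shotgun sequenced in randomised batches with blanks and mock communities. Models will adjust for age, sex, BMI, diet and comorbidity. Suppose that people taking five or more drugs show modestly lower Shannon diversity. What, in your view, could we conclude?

The stool is collected without preservative, so bacteria could in principle grow or degrade before freezing. To explain this finding, the delay would have to shift diversity appreciably and also differ with drug use. People taking many drugs might deliver samples on a different schedule, but the typical wait is only a few hours, largely at 4°C, where gut bacteria grow very little and their DNA persists even if they die. The mean of 4.5 hours also shows that two-day delays must be rare. Any shifts should be small beside the differences between people, and I would not expect them to account for the result.

You could conclude that taking five or more drugs is associated with modestly lower gut microbial diversity, after adjustment for age, sex, BMI, diet and comorbidity. Randomised batches, blanks and mock communities give good protection against a laboratory artefact. Report the adjusted Shannon difference with its confidence interval, and describe it as an association, since this observational design cannot establish that the drugs caused it.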